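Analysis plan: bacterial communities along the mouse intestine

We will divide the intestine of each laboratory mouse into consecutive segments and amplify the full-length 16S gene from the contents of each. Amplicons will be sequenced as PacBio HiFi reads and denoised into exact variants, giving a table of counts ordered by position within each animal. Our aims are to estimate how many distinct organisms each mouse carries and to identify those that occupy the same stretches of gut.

Variants will be assigned to organisms before either aim is addressed. A full-length amplicon still covers only one rRNA copy, so it does not reveal which variants share a chromosome. Nor will we decide this from ratios along the gut. Separate species with the same niche can remain proportional, while copies within a genome can show spatially autocorrelated ratios as the mixture of strains changes. Genome evidence will therefore govern the assignments.

1. Within each mouse, we will shortlist pairs that correlate strongly across segments in both raw counts and proportions, since depth and normalization can each induce correlation.

2. We will classify both members against a curated reference, preferably one for the mouse gut, and compute their pairwise identity.

3. In the decisive step, we will search both sequences by local BLAST against whole genomes of both taxa and their close relatives, tabulating the best full-length match for each variant in each genome. Collections with one representative sequence per species will not serve.

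4. Tightly covarying variants with exact matches at distinct loci of one genome will be combined. Any gradient in their ratio will be annotated as a possible mixture of strains.

5. Variants that closely match different taxa and poorly match each other's genomes will remain separate, even at a constant ratio. Our yardstick will be the divergence among copies in those genomes, typically about 1% or less. Such pairs may reflect interaction or shared habitat.

6. Similar variants never found in one genome will be labeled unresolved, and results will be given under both treatments. Collapsed assemblies and unsequenced strains make absence weak evidence.

Each combined pair will be checked against the genomic copy ratio and for segments where one member is abundant alone. This procedure's error rates are unknown, so merges in poorly sequenced groups will remain provisional, and critical assignments will be tested by sequencing isolates from our mice.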